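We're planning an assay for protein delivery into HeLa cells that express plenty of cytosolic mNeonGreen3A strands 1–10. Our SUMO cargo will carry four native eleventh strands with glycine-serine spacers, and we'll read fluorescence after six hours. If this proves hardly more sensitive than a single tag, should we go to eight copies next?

That would put still more greasy peptide on one molecule, and substances that cling to themselves can become less accessible as you add them. A plant extract can even harm cells less at higher doses, possibly because its active ingredients fall out of solution. If your strands hide one another, successfully delivered cargo will be dim, and you may blame uptake.

Expressed in cells, four native copies give just 1.3 times the light of one or so, probably through self-association. Change the repeat before lengthening it. Keep residues 1–13, discarding the aspartate and two methionines at the tail. Make variants with one or two terminal aspartates, each with and without tyrosine 12. Express these as SUMO-fused arrays beside your original, since single tags may not reveal the difference, and take the brightest relative to a co-expressed reference into your delivery assay.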